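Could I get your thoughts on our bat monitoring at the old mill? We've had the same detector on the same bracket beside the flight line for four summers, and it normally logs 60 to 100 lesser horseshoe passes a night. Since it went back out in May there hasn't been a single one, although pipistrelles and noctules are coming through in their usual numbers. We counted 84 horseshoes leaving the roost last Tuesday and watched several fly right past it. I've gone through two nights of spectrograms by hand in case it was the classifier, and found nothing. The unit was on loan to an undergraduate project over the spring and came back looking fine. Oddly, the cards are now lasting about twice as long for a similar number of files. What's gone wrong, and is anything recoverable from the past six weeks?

The sample rate was very probably lowered during the loan, most likely from 384 to 192 kHz. A detector only records frequencies up to half its sample rate, so the ceiling would now be 96 kHz. Lesser horseshoes call at about 110 kHz and would vanish, while pipistrelles and noctules would be unaffected. Halving the rate also halves file size, which explains the cards.

Compare the properties of a recent WAV file with one from last summer, then work through these in order.

1. If the rate has dropped, restore 384 kHz. Reload your old configuration if you have it, since gain and triggers may also have changed.
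2. If the rate is 256 kHz or more, look for an upper trigger limit or filter excluding 110 kHz, and restore last year's values. A shorter recording length could then explain the cards.
3. If everything matches, test beside a second detector and replace the microphone if yours misses horseshoes. Worn microphones often lose high frequencies first, though that wouldn't shrink the files.

The six weeks of horseshoe data are probably gone, and resampling won't bring them back. The one chance is aliasing, where loud calls leak through the detector's filter and appear at a lower frequency. At 192 kHz, a 110 kHz call would show as a flat line near 82 kHz with its end sweeps inverted. Check last Tuesday's emergence, the noise folders and anything labelled greater horseshoe. As your manual search found nothing, I wouldn't expect much, and any finds would show presence without giving comparable counts.

Record the period as missing for lesser horseshoes, and report your count of 84 as evidence that the roost was occupied. The pipistrelle and noctule data should be usable if gain and triggers were unchanged.

Once it's reset, record one emergence and check for 110 kHz calls that evening. Tape the correct settings inside the lid for checking after future loans.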